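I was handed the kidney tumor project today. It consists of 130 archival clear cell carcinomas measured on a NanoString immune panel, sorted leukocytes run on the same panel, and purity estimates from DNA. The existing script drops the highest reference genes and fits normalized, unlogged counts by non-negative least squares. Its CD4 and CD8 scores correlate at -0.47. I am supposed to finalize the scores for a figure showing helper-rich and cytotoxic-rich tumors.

What catches my eye is that only the references were screened for high counts. A transcript could be modest in sorted cells and enormous in these tumors. With squared error, ten times the residual costs a hundred times as much, so that transcript could decide which of two similar profiles receives their shared signal. Counting probes instead of reads doesn't change this arithmetic.

First I'll confirm the groundwork. Signature genes must fall with purity (r ≤ -0.2, P ≤ 0.05), and tumors and references need joint batch correction. Each profile should be the median of at least ten samples, with only one kept among types correlating at 0.9 or above. The union of each reference's top 1% of signature genes comes out. Then I'll minimize Σ_g (Y_g − Σ_c f_c X_gc)² with f_c ≥ 0, for tumor counts Y, references X, genes g and cell types c.

If the Pearson correlation between CD4 and CD8 is still -0.3 or lower, the essential work begins. I'll find the highest remaining signature gene in each tumor, pool those genes, delete the whole pool from every tumor and the references, and refit. I'll keep doing that until r exceeds -0.3, and draw the figure from those scores.

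Crossing the threshold proves nothing, because I stop there by design. It is a heuristic with no demonstrated accuracy gain against cell counts, so I'll request subset staining on spare sections. Methylation would check only total infiltration.

This panel is small, so I must check that few genes go and that markers separating the subsets survive. If those run out, or the anticorrelation persists, I'll report combined T cells. If staining confirms an inverse relationship, I won't prune it away.

My write-up will list the deleted genes and both correlations, and explain that each score compares one cell type across these tumors only.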